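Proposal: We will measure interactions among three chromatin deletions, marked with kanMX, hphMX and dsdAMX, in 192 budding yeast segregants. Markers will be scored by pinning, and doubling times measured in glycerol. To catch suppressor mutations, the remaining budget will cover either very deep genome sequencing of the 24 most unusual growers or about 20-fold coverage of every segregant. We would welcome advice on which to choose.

Review: Either could find suppressors, but the choice also affects something the paragraph takes for granted. The model's predictors come from a growth test standing in for the DNA. Mistakes in a predictor bias its coefficient. Random ones push it toward zero, and ones tied to the outcome can produce effects that don't exist.

Here the doubtful predictor is the D-serine call. With balanced alleles, a symmetric 15% error would remove about 30% of that locus's effect and interactions. If slow growers were preferentially miscalled, you could report a false interaction. Sequencing only the oddities would leave 168 strains unchecked.

Choose the second option. Plate scoring of dsdAMX can be considerably less reliable than scoring of antibiotic markers. Nobody knows why, and the evidence is too narrow to predict your own rate. Parental controls and normal segregation can both conceal the problem, so this locus needs molecular evidence for each strain.

Prepare DNA from the stocks you will phenotype, and confirm that each supposedly deleted gene has only background coverage, and that each supposedly intact one is present. Tabulate these results against the plate calls and retest disagreements from single colonies. Fit the model to the final genotypes, leaving unresolved ones missing. With all progeny sequenced, no additional PCR is needed.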